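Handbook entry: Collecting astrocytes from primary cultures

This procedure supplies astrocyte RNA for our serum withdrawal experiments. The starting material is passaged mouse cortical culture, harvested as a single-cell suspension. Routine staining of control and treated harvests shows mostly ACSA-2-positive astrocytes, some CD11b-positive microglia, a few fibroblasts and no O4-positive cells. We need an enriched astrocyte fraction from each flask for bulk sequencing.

Use ordinary ACSA-2 selection. An anti-O4 depletion beforehand is worthwhile for suspensions such as fresh juvenile forebrain, where oligodendroglia can co-purify and account for about a third of the selected cells. These harvests contain no O4-positive cells, so that step would have nothing to remove.

1. Suspend up to ten million cells in cold PBS with 0.5% BSA, which limits sticking and clumping. Confirm volumes against the current datasheet.
2. Apply Fc block for 10 minutes at 2–8°C to reduce nonspecific capture of microglia.
3. Label the astrocytes with 10 µL ACSA-2 beads in 100 µL total for 15 minutes in the cold.
4. Wash and spin at 300 × g for 10 minutes to remove free beads, then resuspend in 500 µL.
5. Load a rinsed MS column on the magnet and flush out unlabelled cells with three 500 µL washes.
6. Elute off the magnet in 1 mL, and repeat on a new column to shed trapped bystanders.
7. Keep an aliquot to document purity, then pellet and lyse promptly to protect the RNA.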